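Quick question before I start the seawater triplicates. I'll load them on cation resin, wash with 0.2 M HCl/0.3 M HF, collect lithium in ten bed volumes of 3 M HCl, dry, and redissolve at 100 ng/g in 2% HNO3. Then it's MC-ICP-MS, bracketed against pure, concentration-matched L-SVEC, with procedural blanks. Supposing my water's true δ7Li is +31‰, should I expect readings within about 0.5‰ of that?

At first sight you should, since concentration-matched bracketing with low blanks can deliver about 0.5‰. But bracketing assumes that sample and standard experience the same mass bias, which needs a nearly pure lithium fraction. So what else comes off your column?

The dilute HCl/HF wash removes anions and elements that form fluoride complexes, such as aluminium and titanium. It can't remove sodium while keeping lithium, because the resin holds sodium more strongly. Ten bed volumes of 3 M HCl will then bring off the lithium together with essentially all the sodium and potassium, and much of the magnesium and calcium.

Is that enough to matter? Seawater has roughly 10,800 µg/g sodium and 0.18 µg/g lithium, a mass ratio near 60,000. At 100 ng/g lithium, your final solution would contain about 6 mg/g sodium, over half the concentration in seawater itself. You want sodium at no more than a few times the lithium, so this is around four orders of magnitude too much. It would suppress the signal, deposit salt on the cones and change mass bias relative to pure L-SVEC. I'd expect errors of several per mil or worse, if you got a stable measurement at all, and I couldn't confidently predict their direction. Blanks won't reveal this, and the triplicates could agree while all being wrong.

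So no, I wouldn't expect +31 ± 0.5‰ from this procedure. Elute with dilute HCl, around 0.2–0.5 M, on a column calibrated with seawater so that you can cut between lithium and sodium, and plan on a second pass. Collect the entire lithium peak, aiming for better than 99% recovery, because the isotopes fractionate across it. Check Na/Li and the neighbouring fractions before the isotope run, and take a seawater reference through the same chemistry. Change the separation before you load those triplicates.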